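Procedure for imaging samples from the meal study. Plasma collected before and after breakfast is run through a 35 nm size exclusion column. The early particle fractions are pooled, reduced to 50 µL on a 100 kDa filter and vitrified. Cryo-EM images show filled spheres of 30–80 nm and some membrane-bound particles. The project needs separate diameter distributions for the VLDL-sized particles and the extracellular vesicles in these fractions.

1. Proceed without extra washing. Plasma loaded straight onto a 100 kDa filter keeps enough protein to obscure small particles, but here the column has already removed that background.
2. Classify by boundary, because sizes overlap. Vesicles have a bilayer, while lipoproteins are filled spheres without one.
3. Segment vesicle bilayers and fit diameters with a Hough circle transform, which tolerates incomplete rings. Measure the filled spheres separately.
4. Check against manual annotations to catch picking errors.
5. Report these two classes only, since the column depletes LDL and HDL.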